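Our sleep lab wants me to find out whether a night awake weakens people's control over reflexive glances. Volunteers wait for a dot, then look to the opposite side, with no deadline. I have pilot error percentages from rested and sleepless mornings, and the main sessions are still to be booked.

Those percentages blend capture by the dot, forgetting the rule and response speed. I'll make fixation offset mean "go", show the dot 0–350 ms later, and require movement within 450 ms of offset. Keeping early guesses, I'll compare mornings on accuracy against dot-to-saccade time, looking at the dip and the recovery to 75%. Lapses come only from each condition's plateau.

Under urgency, capture should peak near 100 ms, whereas unhurried reflex-like errors often fall at 160–250 ms. Reports disagree, so I'll pilot this and lengthen the deadline if either curve is still rising.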